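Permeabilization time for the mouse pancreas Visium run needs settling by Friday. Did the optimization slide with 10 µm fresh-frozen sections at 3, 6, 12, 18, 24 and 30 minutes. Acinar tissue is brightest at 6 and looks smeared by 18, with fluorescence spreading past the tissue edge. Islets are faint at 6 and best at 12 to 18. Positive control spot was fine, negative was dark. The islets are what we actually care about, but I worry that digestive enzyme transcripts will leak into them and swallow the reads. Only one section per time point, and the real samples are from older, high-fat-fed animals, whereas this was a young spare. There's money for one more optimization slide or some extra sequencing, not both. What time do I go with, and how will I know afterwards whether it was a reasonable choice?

Go with 12 minutes. It is the shortest time that gives good islet signal, and it stays clear of the smearing at 18. I'd spend the money on sequencing, since digestive enzyme transcripts will take a large share of reads whatever time you choose. Older, fatty tissue may behave a little differently, but another unreplicated series is unlikely to move you far.

Keep thickness and handling identical to the test, and check RNA quality on spare sections, aiming for a RIN of 7 or above. Choose islet-rich levels with a quick H&E. Sequence first to about 25,000 to 50,000 read pairs per covered spot, then top up if the libraries look good and saturation is low.

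Afterwards, overlay Ins1 and Ins2 on the H&E, and plot Prss2, Cela1 and Cpa1 against distance from the islet border and tissue edge, using the unfiltered matrix. Expect mixing in border spots. You chose reasonably if large islet cores are dominated by hormone transcripts, Ucn3 and Chga are readily detected, and insulin falls steeply within a spot or two.

Enzyme-rich cores with broad insulin halos suggest too long, while crisp but low-count islets despite good RNA and saturated sequencing suggest too short. SpotClean can reduce modest leakage. If you can, run one slide first so you can adjust the rest.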